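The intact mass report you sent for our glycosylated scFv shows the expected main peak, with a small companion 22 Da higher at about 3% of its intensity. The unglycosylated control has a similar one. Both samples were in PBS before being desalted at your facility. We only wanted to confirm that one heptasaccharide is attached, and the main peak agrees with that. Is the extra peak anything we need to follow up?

No, it needs no follow-up. A peak 22 Da above the main species is almost certainly a sodium adduct, in which one sodium ion replaces a proton. Traces of sodium commonly survive desalting from PBS, and 3% is an ordinary level. Its presence in the unglycosylated control also shows that it is unrelated to the glycan.

Since the main peak matches the scFv plus one heptasaccharide, you have the confirmation you wanted and can label the companion as a sodium adduct in your report. If you ever want a cleaner spectrum for a figure, exchange the sample into ammonium acetate before submitting it or ask for a longer desalting wash.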